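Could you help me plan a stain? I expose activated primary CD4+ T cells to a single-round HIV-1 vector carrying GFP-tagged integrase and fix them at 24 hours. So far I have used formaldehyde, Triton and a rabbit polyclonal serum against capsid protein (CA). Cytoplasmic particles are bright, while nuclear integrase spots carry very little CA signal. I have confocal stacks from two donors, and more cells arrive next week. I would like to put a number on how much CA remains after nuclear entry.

Nuclear capsids are coated with the host protein CPSF6, which hides CA even from polyclonal sera. Your dim spots therefore cannot be read as uncoated. The cytoplasmic particles offer no reassurance, since they need no unmasking.

In primary CD4+ T cells, as in SupT1, efficient staining takes both the competitor PF74 and methanol extraction. Either suffices in HeLa-derived cells, so protocols do not transfer untested.

1. At 22 hours, give live cells 15 µM PF74 or matched DMSO for 2 hours at 37°C.
2. Attach them to coated glass with the drug still present, fix in 4% formaldehyde for 15 minutes, and wash.
3. Extract in ice-cold methanol for 10 minutes. Do not count on Triton to replace it.
4. Wash in PBS, block, and add your serum.

Pilot this with neither treatment, each alone, and both. Confirm that the integrase marker survives methanol and that PF74 clears CPSF6 from nuclear spots without changing extranuclear CA intensity. CPSF6 loss alone does not prove that antibodies can reach CA. Compare integrase spots per nucleus with DMSO, because labs disagree about whether PF74 makes spots disappear. Try shorter pulses too, and keep the shortest that works.

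Segment in three dimensions on integrase so that CA-negative spots count. Divide each spot's mean CA intensity by the average for glass-bound virions in the identically stained DMSO sample. Expect about 0.5 at the nuclear envelope, as only half of a virion's CA forms the capsid. Nuclear values can exceed 1 because capsids often share a spot, so report relative signal per spot. CA content per capsid and integrity need higher-resolution imaging.

Finally, PF74 can open capsids, expose viral DNA and move complexes out of nuclear speckles. Measure integrity, DNA exposure, location and native CPSF6 association in cells that never received it.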